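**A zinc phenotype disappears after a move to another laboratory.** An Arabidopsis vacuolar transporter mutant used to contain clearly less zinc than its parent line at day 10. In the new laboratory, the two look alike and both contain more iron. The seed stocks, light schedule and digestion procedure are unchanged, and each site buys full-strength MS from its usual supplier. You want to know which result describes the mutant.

**Possible cause.** Both results may be right for their media. A premix can include citrate at around 50 µM, although standard MS has none. This chelator can lower iron in seedlings and expose genotype differences in zinc. More replicates on shared plates cannot remove that effect, and measuring the medium's elements will miss it.

**What to do.**

1. Ask both suppliers for complete compositions, including chelators and stabilisers.
2. Build a citrate-free baseline from individual salts. This is the essential step. In mg per litre, use NH₄NO₃ 1650, KNO₃ 1900, MgSO₄·7H₂O 370, KH₂PO₄ 170 and separately dissolved CaCl₂·2H₂O 440.
3. From 1000× stocks, supply final amounts in mg per litre of H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025. Supply FeSO₄·7H₂O 27.8 and Na₂EDTA·2H₂O 37.3 from a 100× stock stored in darkness.
4. Check the remaining additives for citrate. Divide the batch and add 0, 0.5 or 1 mL of 100 mM citrate per litre for 0, 50 or 100 µM. Bring each to pH 5.7 with KOH, add agar and autoclave.
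5. Grow both genotypes on these media and both premixes. Collect at least three pools of about 200 seedlings each at exactly day 10. Sample again later if possible, because older seedlings may differ even without citrate.
6. Calculate mutant-to-parent ratios for each metal and medium, and test the genotype-by-citrate interaction. Check whether adding a premix's citrate concentration to the baseline reproduces its result.

**Reading the outcome.** Unchanged ratios point away from citrate. A difference that depends on it is a conditional phenotype, which citrate-free plates alone could hide. Report the medium's source and citrate level either way. The effect has little testing behind it, and whether citrate acts in the medium or the root is unknown.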